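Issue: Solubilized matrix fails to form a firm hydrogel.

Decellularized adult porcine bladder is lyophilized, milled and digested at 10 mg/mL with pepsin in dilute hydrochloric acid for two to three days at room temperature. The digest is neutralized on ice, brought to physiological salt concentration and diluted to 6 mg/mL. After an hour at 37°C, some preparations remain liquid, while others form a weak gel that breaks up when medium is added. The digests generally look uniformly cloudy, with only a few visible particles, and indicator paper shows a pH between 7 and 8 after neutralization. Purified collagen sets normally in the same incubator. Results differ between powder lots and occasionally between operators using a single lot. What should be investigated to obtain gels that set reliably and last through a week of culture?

My best bet is inconsistent pepsin digestion, with neutralization adding the differences between operators. Cloudiness does not show that the collagen has dissolved, since fine powder can simply stay suspended. Sieve the powder through about 40 to 60 mesh and use fresh pepsin of known activity at 1 mg/mL in 0.01 M HCl, stirring continuously. Matrix buffers the acid differently from lot to lot, so check with a meter after an hour and daily, bringing the pH back to about 2. Compare 24, 48 and 72 hours, because prolonged digestion can also weaken gels.

Next, standardize neutralization, as paper is unreliable in viscous digests. On ice, add 10x PBS to give 1x in the final volume, then add 0.1 M NaOH gradually with thorough mixing to pH 7.4 by meter. Cast promptly and try 8 mg/mL, since 6 may be marginal for weaker lots.

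If particular lots still fail, look at their preparation. Residual detergent calls for longer washes, and fat or leftover muscle for better trimming and delamination. Avoid heat during milling, prolonged peracetic acid exposure and irradiation of the powder, all of which can damage collagen.

The quickest way to separate these causes is to digest a good and a poor lot side by side, then have two operators neutralize portions of each. Failure that follows the operator points to neutralization. Also spin some acidic digest at about 10,000 g for 15 minutes. A large pellet and little hydroxyproline in the supernatant indicate poor digestion, whereas plenty of dissolved material that will not set suggests damaged collagen or detergent.

For culture, allow 60 to 90 minutes undisturbed at 37°C and run warm medium gently down the well wall. Keep cell-free gels alongside for the week. If only seeded gels shrink or dissolve, lower the cell density. If the matrix remains too weak, blending in 1 to 2 mg/mL of your purified collagen is the simplest fallback.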